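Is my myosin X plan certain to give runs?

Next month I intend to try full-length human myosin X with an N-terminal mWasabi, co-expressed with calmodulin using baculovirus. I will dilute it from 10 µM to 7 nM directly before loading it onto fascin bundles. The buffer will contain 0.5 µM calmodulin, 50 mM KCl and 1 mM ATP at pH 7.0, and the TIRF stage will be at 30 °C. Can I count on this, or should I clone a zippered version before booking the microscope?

You should expect runs. Under exactly those conditions, the full-length human motor moves processively with no help from a zipper, cargo or lipid. On bundles, a typical run lasts a few seconds, and the average distance is about 2 µm. Single filaments also work, at roughly half the speed. The micromolar Kd of the coiled-coil and the motor's autoinhibition are not grounds for changing your plan.

That does not guarantee that a particular batch is healthy. The proportion of molecules that move also remains an open question, so judge success by whether you collect enough runs to analyse, rather than by what percentage of spots travel. Keep your salt, tag, stock concentration and timing as written, since those are the conditions in which the result is known.

If nothing moves, test the batch in a gliding assay. Failure there points to the protein or the reagents. Good gliding with no single-molecule runs is the cue to make a forced dimer from residues 1–938, a flexible 19-residue linker and a leucine zipper. You don't need to clone it in advance, so book the microscope and use your full-length protein.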